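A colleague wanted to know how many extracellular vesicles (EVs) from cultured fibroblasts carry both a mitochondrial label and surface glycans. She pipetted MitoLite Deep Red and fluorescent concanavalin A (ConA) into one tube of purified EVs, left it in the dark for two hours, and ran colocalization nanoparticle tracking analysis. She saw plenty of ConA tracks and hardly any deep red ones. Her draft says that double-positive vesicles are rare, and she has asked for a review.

The conclusion is premature because the dyes went in together. Although their targets differ, co-incubation with ConA can nearly abolish MitoLite detection, and the double positives vanish with it. Blocked access and quenching are possible explanations, but neither is proven. Repeat the experiment with MitoLite first.

1. Titrate each dye alone, choosing a concentration below saturation that gives no particles in a dye-only blank.
2. Split one preparation into unstained, MitoLite-only, ConA-only, simultaneous and sequential aliquots. Match volumes, dye concentrations and each dye's exposure time as closely as possible.
3. For the sequential aliquot, add 1 µL of MitoLite working solution to 10 µL of EVs at about 1 × 10¹⁰ particles/mL in PBS.
4. Incubate in the dark at room temperature. One hour is a starting guess, since the best interval is unknown.
5. Without washing, add 1 µL of ConA working solution and continue to about two hours in total.
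6. Dilute to 1 mL with PBS and record scatter and both fluorescence channels.
7. Divide each fluorescent concentration by the scatter concentration to get a positive fraction. Divide that by the corresponding single-stain fraction to get retention.

Expect sequential staining to preserve roughly two thirds or more of each channel's positives. If the loss exceeds replicate variation, lengthen the first incubation or use less ConA. The evidence for this remedy is narrow, so let your own retention values decide.

Before rewriting, compare scatter sizes and counts with the unstained aliquot for aggregation, and express double positives as a fraction of each channel separately. Treat another stained aliquot with 0.5% NP-40 for 30 minutes before dilution, which should remove colocalization. Much of the ConA signal may persist, so ConA binding alone does not identify a vesicle. Nor does it establish endoplasmic reticulum origin.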